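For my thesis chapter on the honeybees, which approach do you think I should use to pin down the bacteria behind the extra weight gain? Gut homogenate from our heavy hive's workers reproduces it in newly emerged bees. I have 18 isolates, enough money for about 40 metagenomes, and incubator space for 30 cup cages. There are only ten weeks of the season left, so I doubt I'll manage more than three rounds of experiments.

I'd test pools of your isolates directly in bees. Most core bee gut bacteria are culturable, and three rounds can get you to a small causal set, whereas metagenomes alone give you candidates.

1. First, compare sterile vehicle, heavy-hive homogenate, all 18 isolates, and three pools of six grouped by taxonomy, with five cages each.
2. If a small pool works, test its members singly. If only the full mix works, drop one taxonomic group at a time. If only homogenate works, compare it with plate sweeps, filtered homogenate and heated homogenate to distinguish missing bacteria from viruses or nutrition.
3. Confirm the best strain or combination with bees from two or three hives, including the full mix without it and an ordinary hive's homogenate.

Keep vehicle and heavy-hive controls in every round. Pull dark-eyed pupae, let them emerge in clean conditions, and randomize about 20 bees per cage. Feed inoculum at roughly OD600 1 in sucrose and PBS on irradiated pollen, then provide sterile syrup. Weigh at the start and on days 7 and 14, treating the cage as the replicate. Record food intake and final weight without the gut, since a full rectum can masquerade as growth.

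Freeze homogenate aliquots in glycerol now, and guts from every round. Sequencing can wait until winter, unless the full mix fails, when six to eight metagenomes could reveal what's missing.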